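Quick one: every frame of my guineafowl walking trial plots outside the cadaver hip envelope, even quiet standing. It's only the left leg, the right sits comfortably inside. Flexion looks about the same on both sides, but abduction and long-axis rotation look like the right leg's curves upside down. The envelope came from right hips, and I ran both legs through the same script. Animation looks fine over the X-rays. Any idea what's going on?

This is almost certainly a left-right sign convention mismatch. Applying right-leg axis definitions to a left leg leaves flexion alone but reverses abduction and long-axis rotation. The animation looks fine because the bone positions are correct.

Negate those two angles for the left hip and replot. Quiet standing should then land near the right leg's values, inside the envelope. For a permanent fix, add a side flag to the script, or mirror the left bones and their motion across the sagittal plane before calculating angles, but don't do both. Check the mediolateral sign too if you report translations.

If a constant offset remains, put both hips in the reference pose and confirm that they read zero. Any other left-side joints run through that script will need the same check.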